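At first glance I would have ruled out alkaline extraction for sequencing tuberculosis cultures, since alkali parts DNA strands and the library enzyme needs them paired. Yet some such extracts, precipitated and cleaned, sequence well. Why is unknown.

I would also have dismissed spiders stored for years in 95% ethanol at room temperature. They can give thousands of coding sequences from RNA, probably because dehydration protects it and fragments suffice. Both readouts need less than I imagined.

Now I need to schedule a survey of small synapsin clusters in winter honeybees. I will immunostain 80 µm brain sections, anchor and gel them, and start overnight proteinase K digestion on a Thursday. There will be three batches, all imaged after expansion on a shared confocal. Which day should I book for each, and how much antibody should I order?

Booking Friday would make the same assumption, that processing leaves nothing usable. Proteinase K is my alkali, and whatever still binds antibody is my surviving nucleic acid. Ignoring it could cost me the faintest clusters.

Restaining digested bee sections can improve signal substantially, perhaps through exposed epitopes or retained primary fragments. I'll therefore order antibody for two rounds. On Friday I'll wash in PBS and repeat anti-synapsin at 1:50. On Sunday I'll wash and add secondary at 1:250, each incubation lasting two days at 4 °C. Washing and expansion fall on Tuesday, so I'll book Wednesday for every batch.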